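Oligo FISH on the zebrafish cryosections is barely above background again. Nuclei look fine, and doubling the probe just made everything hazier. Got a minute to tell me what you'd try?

My best bet is too little signal per target against autofluorescent tissue. More haze with more probe suggests concentration isn't limiting, so go back to the original amount.

Assuming you're detecting RNA, run neighbouring sections with no probe, your probe, and a proven probe against an abundant transcript in the same dye. A glowing blank points to autofluorescence, a good positive control points to your probe set or low expression, and two failed probes point to preparation or hybridisation.

I'd then work through these:

1. The signal may be too small. Aim for 30 to 48 oligos per transcript and take stacks with a 60× or 100× oil objective. Widefield often beats a scanning confocal for faint spots in thin sections.
2. Autofluorescence may be hiding it, particularly near yolk, blood and the eye. Move out of green to a far-red dye such as Alexa Fluor 647, and cut at about 10 µm.
3. The probe may not be getting in. Keep fixation in 4% PFA to overnight at 4 °C, and permeabilise sections in 70% ethanol for at least an hour. If necessary, try proteinase K at 1, 5 and 10 µg/ml for ten minutes at room temperature.
4. Stringency may be off. For 20-mers, start with about 125 nM probe in 10% formamide, 2× SSC and 10% dextran sulfate overnight at 37 °C. Wash twice for 30 minutes at 37 °C in 10% formamide and 2× SSC, increasing to 15 or 20% if haze persists.
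5. The RNA may be degraded, even with good nuclei. Cut fresh sections, use RNase-free solutions and store slides at −80 °C.

If the control works and yours stays faint, switch to split-initiator HCR, which works well in zebrafish.

If your target is a DNA locus, check denaturation and probe number first. Try 80 to 85 °C for five to ten minutes in 50% formamide, with a thousand or more single-stranded oligos.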